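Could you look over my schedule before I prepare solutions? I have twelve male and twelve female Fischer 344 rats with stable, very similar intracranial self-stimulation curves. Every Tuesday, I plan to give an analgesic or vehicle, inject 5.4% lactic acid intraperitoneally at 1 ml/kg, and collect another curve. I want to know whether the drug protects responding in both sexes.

Please don't give the females 5.4%. One injection can almost eliminate responding, with recovery still incomplete after two weeks. Despite similar baselines, expect 1.8% in females to depress maximal rate about as much as 5.4% in males.

Work upward from weak solutions in a few rats per sex, and select concentrations causing comparable, partial drops in maximal rate. Retest each animal only once its original baseline returns, whatever the calendar says, and analyze the sexes separately. Evidence is limited and laboratories disagree, so verify that ratio in your colony.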